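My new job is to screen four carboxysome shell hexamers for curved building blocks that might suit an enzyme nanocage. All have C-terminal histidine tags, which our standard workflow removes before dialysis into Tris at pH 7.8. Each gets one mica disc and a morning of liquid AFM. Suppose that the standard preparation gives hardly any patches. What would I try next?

I'd be tempted to optimise for coverage. But I'm selecting for shape, and the means of immobilising a soft assembly can change its shape. Broad, close contact with a level surface tends to iron out gentle bends, so a fuller image could be a less informative one.

With these candidates, 5 mM magnesium and much more protein might well produce handsome sheets. They could also all be flat, probably from lying hard against the mica, and I'd throw away the curved building block that I was meant to find.

The next attempt should use protein saved before cleavage. In this family, tag removal can itself stop adsorption, while the tag on its flexible linker can provide attachment that permits curvature. It needs positive charge to do so, which means replacing the Tris with phosphate at pH 6.5, free of divalent cations.

I'll load 50–100 ng of each and follow it for up to an hour. Coverage can jump abruptly, so any increase in protein will be small. I'll score rim height on well-separated islands of the tagged proteins, where crowding is unlikely to explain a bend.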